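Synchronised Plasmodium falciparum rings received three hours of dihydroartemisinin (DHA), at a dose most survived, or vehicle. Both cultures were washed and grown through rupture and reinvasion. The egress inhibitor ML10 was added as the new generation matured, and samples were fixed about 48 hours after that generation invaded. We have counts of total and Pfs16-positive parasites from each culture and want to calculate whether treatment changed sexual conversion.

Begin with how a parasite comes to be scored as positive. Suppose a generation contains N parasites, of which a fraction c become gametocytes. Young gametocytes make Pfs16, so they contribute about cN stained cells. If a fraction f of the remainder also stain without developing sexually, the positive fraction is

p = c + (1 − c)f.

Staining therefore estimates conversion whenever f is small.

That assumption is unsafe when rings are exposed to DHA and stained within the same cycle. Limited evidence indicates that Pfs16 positivity can then rise without additional developing gametocytes, possibly because the drug switches on some gametocyte genes. Such an experiment needs recognisable day-4 gametocytes or an independent reporter to support its conclusion.

Here, however, the cultures reinvaded before sampling. The generation being scored descends from the one that met the drug. In the cycle after exposure, Pfs16 is a reasonable measure of conversion, so we can take p ≈ c and use the ordinary calculation.

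1. Establish the denominator. ML10 held the asexual schizonts inside their red cells, so each still counts once. The total parasite count therefore represents N, undiluted by another round of multiplication.
2. For each culture, calculate percentage conversion as 100 × Pfs16-positive parasites / all parasites counted.
3. Within each biological replicate, divide the treated percentage by the vehicle percentage. Since p ≈ c in both arms, this ratio estimates the fold change in conversion.
4. Summarise the ratios across independent replicates with a confidence interval, and show the underlying percentages. A ratio reliably above one indicates increased conversion.
5. Describe the result as conversion in the cycle after ring-stage exposure, since that is the generation sampled.

The counts already collected answer the question, and the analysis can proceed with them.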